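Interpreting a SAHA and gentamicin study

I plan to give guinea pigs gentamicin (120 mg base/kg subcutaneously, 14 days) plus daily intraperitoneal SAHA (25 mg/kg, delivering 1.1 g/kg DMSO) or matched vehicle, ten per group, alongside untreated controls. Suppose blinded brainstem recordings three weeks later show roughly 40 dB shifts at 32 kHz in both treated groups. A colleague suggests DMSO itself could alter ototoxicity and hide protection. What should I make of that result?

Gentamicin travels from the injection site into blood, mostly leaves in urine, and lodges in small amounts in basal hair cells. DMSO could alter that uptake or scavenge the resulting radicals, but both groups receive the same amount, about 1 mL/kg. If it had already provided substantial protection, your vehicle animals should have little loss, yet they have 40 dB available to rescue. To hide a real benefit, it would have to cancel SAHA specifically or make the injury overwhelming, and neither is likely at this dose.

SAHA passes from the peritoneum largely through the liver, is cleared within hours, and must cross the blood–labyrinth barrier, while gentamicin lingers in hair cells. Insufficient cochlear exposure is therefore plausible, but that would explain the regimen's failure without making your measurement wrong.

Finally, hair cell damage becomes a threshold shift. The 32 kHz region is especially vulnerable, so check any lower frequencies you record for partial rescue.

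I would take the result at face value: this SAHA regimen gave no detectable protection against gentamicin hearing loss at 32 kHz. Report the confidence interval for the difference. You don't need a gentamicin-only group for that conclusion, although you would need cochlear drug levels or histone acetylation before dismissing HDAC inhibition generally.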